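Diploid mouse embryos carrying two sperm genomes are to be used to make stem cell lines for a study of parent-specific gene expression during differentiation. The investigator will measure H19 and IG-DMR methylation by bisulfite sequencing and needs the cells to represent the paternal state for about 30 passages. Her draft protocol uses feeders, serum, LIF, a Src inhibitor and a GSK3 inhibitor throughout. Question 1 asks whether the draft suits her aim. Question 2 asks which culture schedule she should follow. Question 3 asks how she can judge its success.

Answer 1. It probably does not. In haploid androgenetic cells, continued serum culture erodes both imprints despite these inhibitors, while starting without serum prevents passaging.

Answer 2. She should keep feeders, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF from blastocyst plating onward. She should use DMEM with 15% serum only for the outgrowth and one or two passages, then serum-free N2B27 permanently.

Answer 3. The schedule comes from haploid lines and is unproven for hers, so she should confirm that both regions remain highly methylated at early and late passages.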